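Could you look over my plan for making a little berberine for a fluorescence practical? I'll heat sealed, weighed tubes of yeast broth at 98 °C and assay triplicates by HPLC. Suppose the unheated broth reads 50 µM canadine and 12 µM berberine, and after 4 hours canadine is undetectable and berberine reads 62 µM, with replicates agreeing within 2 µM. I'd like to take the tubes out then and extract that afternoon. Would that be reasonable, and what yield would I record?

A hasty division of 62 by 50 would give a yield of 124%, crediting the heat with berberine that was there beforehand. Your stopping time, though, would be right.

Stopping when canadine has gone is a mistake when berberine has yet to catch up. That is the normal course in shake-flask yeast broth at 98 °C, where a 4-hour stop gives only about a quarter of the product available at 36 hours. The later gain comes from material that has left the substrate reading without yet appearing as product. Your figures leave no such material, as you can see by working through them.

1. Make sure your berberine standards reach at least 62 µM, the sum of starting canadine and starting berberine, so that the final reading lies on the calibration curve.

2. Cool the sampled tubes, dry their outsides and reweigh them. If any water has escaped, multiply each concentration by the final broth mass divided by the initial broth mass. I'll take your figures as already corrected.

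3. Subtract starting berberine from final berberine. The net product is 62 − 12 = 50 µM.

4. Divide that by the starting canadine. The net yield is 50/50, or 100% within your replicate error.

5. Find the unaccounted material by subtracting both remaining canadine and net product from starting canadine. That is 50 − 0 − 50, which is zero.

The deciding fact is that the new berberine already equals all the canadine you began with. Another day in the heating block would have nothing left to convert, and a longer series of samples would not change your choice. With those readings, take the tubes out at 4 hours, record the conversion as complete within assay error, and extract that afternoon.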